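A gold nanoparticle carrying about five biotins can sit in excess streptavidin, their very tight binding partner, and still emerge empty. This happens when the biotin tethers are no longer than the dense polymer coating, which probably buries them. Shorter coating chains improve loading with no additional biotin.

Fluorescent probes likewise pass over RNA attached to DNA fibres in Pseudomonas biofilms, until mild digestion loosens the shielding DNA. Two samples digested differently can thus seem to hold different amounts of RNA. In both settings, signal depends on the number of sites multiplied by the fraction available.

**Exercise**

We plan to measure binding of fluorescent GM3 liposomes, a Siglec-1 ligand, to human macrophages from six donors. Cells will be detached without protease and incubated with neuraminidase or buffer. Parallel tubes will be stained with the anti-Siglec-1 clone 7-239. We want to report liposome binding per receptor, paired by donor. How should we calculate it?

**Solution**

The obvious denominator is itself a binding measurement, taken after a treatment that strips away neighbouring material. It can therefore grow through availability alone. Siglec-1 is the counterpart of the biotin or RNA, the cell's sialic acids of the polymer or DNA, and neuraminidase of the mild digestion. If liposomes and antibody both gain access, dividing one by the other cancels part of the effect that we want to measure.

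Sialic acids do mask Siglec-1 from 7-239 on an overexpressing mouse line, nanomolar binding notwithstanding. Clone 7D2 is only slightly affected, even though it also blocks the ligand. Macrophages may behave similarly, but require validation.

Add separate 7D2 tubes and titrate both clones in both conditions. Subtract background, then calculate each clone's treated-to-buffer ratio for every donor. If both rise substantially, assess abundance by surface biotinylation and immunoblotting. If 7D2 remains near one, divide liposome signal by 7D2 signal, and present 7-239 separately as a readout of accessibility.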